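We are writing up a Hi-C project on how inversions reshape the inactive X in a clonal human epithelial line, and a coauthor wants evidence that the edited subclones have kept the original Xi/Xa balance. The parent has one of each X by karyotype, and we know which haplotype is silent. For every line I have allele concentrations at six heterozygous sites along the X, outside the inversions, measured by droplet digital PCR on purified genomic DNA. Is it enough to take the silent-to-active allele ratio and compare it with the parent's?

Yes, that comparison is sound. Parental normalization becomes unreliable when abundance is inferred from Hi-C reads, because intrachromosomal contacts exaggerate the Xi by an amount that editing can increase. Such estimates should use interchromosomal pairs alone. Your droplets count purified DNA molecules, however the chromosome was folded in the nucleus.

At each site, divide the Xi allele concentration by the Xa concentration, then divide by the parent's ratio for that assay. Check that the six sites agree, and report their mean and spread. Values around 1 support an unchanged balance.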